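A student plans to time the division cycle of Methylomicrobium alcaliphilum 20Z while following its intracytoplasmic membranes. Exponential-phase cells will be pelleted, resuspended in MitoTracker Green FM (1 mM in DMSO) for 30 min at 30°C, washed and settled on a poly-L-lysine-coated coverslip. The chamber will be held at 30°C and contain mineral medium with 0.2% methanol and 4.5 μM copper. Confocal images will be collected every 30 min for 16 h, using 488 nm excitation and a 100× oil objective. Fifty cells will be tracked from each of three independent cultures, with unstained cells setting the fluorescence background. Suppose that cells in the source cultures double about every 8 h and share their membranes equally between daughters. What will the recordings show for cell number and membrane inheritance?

If these recordings failed despite a clean background, I would look first at the staining step. As written, the pellet goes into 1 mM MitoTracker in essentially neat DMSO. That is the stock solution, thousands of times the usual working concentration. Thirty minutes in that solvent will disrupt membranes and denature proteins, and washing won't reverse the damage. Dead cells can still stain brightly, while the unstained control says nothing about their viability. Unless a dilution has simply been left out of the description, this failure is very likely.

Poly-L-lysine and repeated 488 nm exposure could also slow growth, but 33 modest exposures on a well-rinsed coating are a much smaller threat.

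I expect each set of 50 cells to remain at about 50, or fewer if some lyse or detach, with static or fading fluorescence. The student will get neither a division time nor an inheritance pattern. Dilute the stock into growth medium, starting at roughly 100–500 nM with no more than 0.1% DMSO, and check that stained cells divide as fast as unstained ones in the chamber. Healthy cells could then go from 50 to about 200 in 16 h, with each daughter receiving about half its parent's label at each division.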